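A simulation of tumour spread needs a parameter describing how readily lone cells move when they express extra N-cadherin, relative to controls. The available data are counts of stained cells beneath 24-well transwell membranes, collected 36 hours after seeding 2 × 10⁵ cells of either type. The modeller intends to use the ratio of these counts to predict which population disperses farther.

Roughly, count = cells seeded × fraction free to leave × crossing probability of a free cell. With equal seeding, the count ratio therefore reflects motility only if the free fractions match.

Coverage = number × footprint ÷ area, which is about 100% for these cells, assuming 15 µm diameters and 0.33 cm². Stickier cells can then restrain one another, potentially inverting the ratio.

Bring both free fractions toward one by seeding 2 × 10⁴ and fixing at the earliest countable time, while cells remain single. Give the simulation that ratio. Because this mechanism is unproven, check against dense inserts fixed simultaneously.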